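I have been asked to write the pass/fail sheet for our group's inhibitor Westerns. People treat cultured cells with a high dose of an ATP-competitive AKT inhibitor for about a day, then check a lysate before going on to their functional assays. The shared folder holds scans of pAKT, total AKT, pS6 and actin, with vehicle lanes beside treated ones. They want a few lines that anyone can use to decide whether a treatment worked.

My instinct is to write "phospho down, total unchanged," but both halves need thought. Long exposure to these drugs can deplete AKT protein, as 25–50 µM capivasertib can over 24 hours. If I insist on a steady total band, I may throw out successful treatments and keep feeble ones. I cannot demand depletion either, because some cells show none.

As for pAKT, it usually goes up while the drug holds the kinase inactive. It can also go down, and whether the compound or the cell type decides that is unclear. I will have to establish its direction here.

So my sheet will say, "Accept evenly loaded samples whose pS6 is below matched vehicle, with pPRAS40 or pGSK3β confirming inhibition. A decrease in total AKT does not count against the sample."

To make that usable, I first need a loading reference independent of AKT, so I will use actin or a total protein stain. If everything fades together, I will suspect underloading, degradation or dying cells.

Next, the spreadsheet should calculate (treated band/treated loading control) / (vehicle band/vehicle loading control) for every antibody. On its own, pAKT/total AKT would fool me, because losing half the protein looks like twice the signal. Conversely, flat pAKT/actin with falling pS6 could conceal heavier phosphorylation of a smaller pool.

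Then I need about three independent pilots for each combination of drug, line, dose and time. I will include viability and one of those direct substrates, since S6 lies several steps downstream. The treated values and vehicle scatter will supply my cutoffs, as there is no standard amount of AKT loss to borrow.

Last, I will verify that treated pilots pass and vehicle pairs fail, then freeze the cutoffs before anyone collects functional data. A footnote will warn that passing cannot rule out off-target phenotypes.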